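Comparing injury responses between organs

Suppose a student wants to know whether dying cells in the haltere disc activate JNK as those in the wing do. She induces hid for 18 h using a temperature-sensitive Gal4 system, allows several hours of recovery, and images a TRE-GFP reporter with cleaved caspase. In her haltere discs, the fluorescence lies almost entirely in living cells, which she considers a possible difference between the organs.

A long induction can produce this pattern by itself. Transcriptional reporters take hours to appear and fade in advanced apoptosis, so dying cells are visible only for a limited period. She should cut the pulse to about 6 h at 30 °C and sample after 0, 6, 12 and 24 h at 18 °C, with matched controls lacking hid. Immediate dissection alone would probably show little induction. About 6 h of recovery is a starting guess borrowed from wing discs. She should compare the organs only after finding when, if ever, dying cells label in each.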